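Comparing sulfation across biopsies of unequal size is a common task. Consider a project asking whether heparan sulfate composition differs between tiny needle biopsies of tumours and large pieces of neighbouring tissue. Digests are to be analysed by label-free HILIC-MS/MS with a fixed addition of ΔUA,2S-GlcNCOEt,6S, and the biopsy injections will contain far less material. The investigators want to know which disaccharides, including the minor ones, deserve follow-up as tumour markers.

The usual approach normalises every peak to the internal standard and compares percentages, which assumes that all channels remain measurable at low input. Yet even in spiked solutions of pure standards, ΔUA,2S-GlcNAc,6S can become unmeasurable while the trisulfated disaccharide persists. The spike is the likely source of interference. If it adds background in this assay, small biopsies could show a false marker or conceal a real one.

Before concentrated calibrants, inject solvent, the working spike alone, and 0.025 pmol of each disaccharide with and without spike, preferably in triplicate. Examine all channels. Signal exclusive to the spiked blank warrants trying a reduced spike, another lot or other transitions. Signal in both blanks calls for a search for carry-over or contamination.

Where background persists, derive reporting limits from replicate spiked blanks. Record blank-level results as not detected, which does not mean absent. Subtraction cannot remove the blank's noise.

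Advance a disaccharide as a marker only if its difference holds when both tissues are measured above that channel's limit.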